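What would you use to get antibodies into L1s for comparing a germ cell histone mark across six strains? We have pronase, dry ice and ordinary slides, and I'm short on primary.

I'd freeze-crack them. It needs only 10 to 20 µl of diluted primary per slide and avoids pronase digestion, whose timing can vary severalfold between strains, even ones with no obvious cuticle defect.

Coat your slides with 0.1% poly-L-lysine first, borrowing some if necessary, because larvae wash off plain glass. Hatch all strains without food for the same time and rinse them in water. Put a few hundred in 10 µl on each slide, add a coverslip and wick away liquid until they're slightly flattened. Freeze on a metal block on dry ice for at least 10 minutes, flick off the coverslip and plunge straight into methanol at -20°C for 10 minutes, then cold acetone for 5.

Wash in PBS with 0.1% Tween, block in 1% BSA for 30 minutes, and incubate with primary under a small Parafilm square overnight at 4°C in a humid box. Wash three times, add secondary and DAPI for two hours, wash and mount. Practice the squash on spare N2 with DAPI before spending antibody.

Stain all six together, ideally with PGL-1 to identify Z2 and Z3. Cracking is uneven, so score only larvae with good somatic staining and normalize to total H3, or to neighboring nuclei if those are unaffected.

If methanol suits your antibody poorly, try 2% formaldehyde for 10 minutes after cracking. I'd choose pronase, after SDS-DTT, only if you needed large numbers in suspension. In that case, pilot all six and stop each tube when fragments and single cells start to increase, roughly 7 to 30 minutes. One shared time can leave a slow strain impermeable, mimicking loss of the mark. Don't spend primary on one that's still intact at 30.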